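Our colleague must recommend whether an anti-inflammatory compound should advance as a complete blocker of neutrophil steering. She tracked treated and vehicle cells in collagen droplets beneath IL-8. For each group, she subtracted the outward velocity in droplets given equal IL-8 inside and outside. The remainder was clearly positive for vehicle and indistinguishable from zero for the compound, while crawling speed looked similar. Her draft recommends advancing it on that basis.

The recommendation depends on that zero, which does not establish complete blockade. Cells can drift outward even with equal IL-8 added on both sides. Collagen may adsorb the chemokine and create a shallow gradient, so the quantity she subtracted could itself be chemotaxis. This matters most for inhibited cells: a drift that costs a strong response a tenth would cost a response one fifth as large about half. A partial blocker could then look complete.

The drift has little evidence behind it and its cause is unsettled, so she should first inspect her equal-dose velocities on their own.

For both compound and vehicle, she should then run medium-only, gel-only, equal-dose and IL-8-free droplets from each donor, with identical timing. Steering is medium-only outward velocity minus IL-8-free outward velocity. Equal-dose speed minus IL-8-free speed shows whether stimulated crawling is spared.

If treated cells still move outward toward IL-8 and inward in gel-only droplets, steering survives. She should claim complete blockade only if the confidence interval across donors excludes any residual response large enough to matter.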